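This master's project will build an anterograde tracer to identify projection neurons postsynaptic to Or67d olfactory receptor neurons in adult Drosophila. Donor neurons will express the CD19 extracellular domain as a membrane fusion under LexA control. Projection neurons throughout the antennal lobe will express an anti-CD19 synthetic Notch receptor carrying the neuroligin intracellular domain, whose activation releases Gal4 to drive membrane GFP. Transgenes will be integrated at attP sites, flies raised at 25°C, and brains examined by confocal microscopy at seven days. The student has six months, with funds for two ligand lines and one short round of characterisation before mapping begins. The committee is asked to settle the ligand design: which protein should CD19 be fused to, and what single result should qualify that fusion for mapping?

The fusion must present enough CD19 to activate the receptor while keeping it away from nonsynaptic contacts. A general membrane anchor such as CD4 should supply plenty, but Or67d axons travel past other glomeruli on their way to DA1, and the receptor reports contact of any kind. The neuroligin tail favours postsynaptic sites without guaranteeing confinement, so presynaptic targeting of the ligand is worthwhile.

Neuronal synaptobrevin provides that targeting, with CD19 on its luminal C terminus, which faces the cleft after exocytosis. Most of it resides in vesicles, however. If only an assumed 5% is on the surface, it displays twentyfold less ligand than an equally expressed surface protein. That comparison omits its concentration at terminals, continual recycling in spontaneously active neurons, and days of Gal4 amplification. Weak signal is therefore a risk, but no reason to reject it. Syndecan offers a complementary plasma membrane carrier, with potentially greater exposure and less confinement.

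Synaptic enrichment cannot qualify either fusion. Even tenfold enrichment leaves a tenth of the ligand density elsewhere, and with the activation threshold unknown, that might suffice over seven days. Total staining would also count inaccessible vesicular CD19. Developmental contacts are a lesser concern, because Or67d expression begins late, after glomerular targeting is largely complete.

The known anatomy supplies a better test. Or67d neurons should label roughly six to ten DA1 projection neurons per side, while uniglomerular neurons of neighbouring glomeruli carry the receptor and should remain dark. Multiglomerular cells entering DA1 may be true partners.

The committee should choose nSyb::CD19, with CD19::syndecan as the second line. The qualifying result is reproducible GFP in DA1 projection neurons, with no labelling of other uniglomerular neurons above that in ligand-free siblings at seven days. Confidence is moderate in the carrier and high in the criterion, which establishes glomerular specificity without proving each contact synaptic.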